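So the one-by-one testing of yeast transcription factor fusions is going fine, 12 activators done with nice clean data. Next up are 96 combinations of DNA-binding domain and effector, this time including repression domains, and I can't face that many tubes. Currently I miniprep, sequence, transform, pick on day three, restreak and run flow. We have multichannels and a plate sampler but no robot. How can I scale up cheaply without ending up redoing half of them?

Move everything into 96-well format, but pilot the repressors first. They can be toxic with DNA-binding domains that were harmless as activators. Zif268 fused to Tup1 or Sin3 can give no pickable colonies even at modest expression, probably because its short site recurs near essential genes. Try each domain with your strongest repressor, alongside empty vector and TetR, whose longer operator is more selective. If colonies are small, move those effectors onto TetR with a tet operator reporter. An inducible promoter might help, but pilot that too. Check that your reporter is bright enough to show repression.

Sequence each part once, then combine them by Golden Gate into a vector with a fluorescent dropout. Check one clone per assembly by colony PCR, miniprep in plates, and save full sequencing for hits and oddities.

Transform the matching reporter strain by lithium acetate in a PCR plate, using a few hundred nanograms per well and 30 to 40 minutes at 42°C. Spot two dilutions on rectangular selective plates to get single colonies without restreaking. Photograph them on day three and look again on day five, since picking only the big colonies can select broken repressors.

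Grow three colonies per construct in 500 µl in shaken deep-well plates, freeze copies in 15% glycerol, then dilute and run flow in log phase. Split the set across plates so that each has room for nonfluorescent, reporter-only and known activator controls. Record OD as well, because sick cells can mimic regulation. Running your 12 finished activators through first will show whether the plate method matches your tubes.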